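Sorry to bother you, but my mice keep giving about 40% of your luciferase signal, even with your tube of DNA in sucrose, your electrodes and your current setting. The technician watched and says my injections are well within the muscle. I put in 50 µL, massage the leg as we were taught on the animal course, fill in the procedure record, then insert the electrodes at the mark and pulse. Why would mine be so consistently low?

It's no bother, and I suspect the pause for massage and paperwork. Sucrose conducts poorly, so at a fixed current, a fresh, compact bolus gives a strong field around the DNA. Even with 50 µL, that advantage can fade noticeably in a minute and be gone within about five. Waiting lets tissue salts in and rubbing probably disperses the bolus faster, so a consistent routine would give consistently low expression.

For your next session, change the order:

- Set the pulser and have the electrodes in reach before injecting.
- Inject the 50 µL steadily and skip the massage.
- Insert the electrodes around the injection site and pulse within about ten seconds.
- Fill in the record afterward, including the delay and the voltage or impedance.

Compare the two routines in opposite legs of three or four mice. Higher voltage at the same current would be an early sign that this is the cause, and luciferase should follow.

If you're still low, check that the electrode tips reach the depth of the bolus and that the skin is dry, with no leakage from the injection. After that, let's do a few side by side and image them together, matching luciferin dose and timing.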